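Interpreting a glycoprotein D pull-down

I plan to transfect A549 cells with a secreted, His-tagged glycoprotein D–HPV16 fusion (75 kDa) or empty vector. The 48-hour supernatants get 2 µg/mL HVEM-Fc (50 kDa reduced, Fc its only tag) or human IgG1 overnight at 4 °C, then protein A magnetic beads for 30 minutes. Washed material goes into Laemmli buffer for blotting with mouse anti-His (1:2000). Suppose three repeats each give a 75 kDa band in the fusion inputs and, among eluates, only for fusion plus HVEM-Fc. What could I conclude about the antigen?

The first thing I would ask is whether the fusion could reach the eluate without binding HVEM. Secreted glycoproteins can stick to beads or to Fc, and an overnight incubation gives aggregates time to form. However, your IgG1 sample contains the same fusion, the same beads and a comparable Fc. Stickiness strong enough to give a clear band should show there too, so three blank IgG1 eluates make it very unlikely.

The other possibility is that the band comes from a reagent. Laemmli buffer releases plenty of HVEM-Fc, which an anti-mouse secondary might weakly recognise, and any leached protein A can bind the blotting antibodies. But HVEM-Fc has no His tag and runs at 50 kDa when reduced, or around 100 kDa as a residual dimer. More decisively, the empty-vector plus HVEM-Fc eluate contains the same reagents and has no 75 kDa band, while leached protein A would appear across all the eluates. The band needs both the fusion and the receptor, and it matches the input in size, so neither artefact accounts for it.

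You could conclude that A549 cells release the His-tagged fusion at its expected size and that it associates specifically with HVEM. Since HVEM is a known receptor for glycoprotein D, the natural reading is that the glycoprotein D portion retains a functional binding site despite the attached HPV16 sequence. This applies to at least some of the molecules, because an overnight capture with a dimeric receptor does not measure affinity or the fraction correctly folded. Competition with BTLA, effects on HVEM signalling and immunogenicity would each need their own assay, but the binding conclusion stands on the controls you have.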